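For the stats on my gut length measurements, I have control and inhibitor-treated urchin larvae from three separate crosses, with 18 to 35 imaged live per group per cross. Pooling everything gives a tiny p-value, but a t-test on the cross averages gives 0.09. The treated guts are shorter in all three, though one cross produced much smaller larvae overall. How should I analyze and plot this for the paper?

Use a paired t-test on the cross means, pairing control and treated within each cross, preferably on log-transformed lengths. If your 0.09 came from an unpaired test, the small cross inflated the variance and may have hidden a consistent effect. Pairing removes that baseline difference, and logs express the effect proportionally. Drop the pooled p-value, because larvae sharing parents and a culture aren't independent replicates.

- Log each length and average within each cross and condition, giving six values.
- Run a two-tailed paired test, with n = 3 and two degrees of freedom.
- Back-transform the mean difference and its 95% confidence interval, and report the percent reduction, the exact p-value and each cross's own reduction.

A mixed model is a reasonable alternative if you need covariates. In R, use log(length) ~ treatment + (1 | cross) + (1 | cross:treatment), with Kenward-Roger degrees of freedom. The last term keeps larvae from counting as independent tests of the treatment. With three crosses, expect much the same answer. Skip the Wilcoxon test, which cannot give a two-sided p below 0.25 with three pairs.

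For the figure, make a SuperPlot. Show individual larvae as small, faint dots colored by cross, overlay the six means as large symbols, and join each pair with a line. Keep the axis in micrometers and use geometric means to match the analysis. Give the larval counts in the legend and state that the test used three crosses.

Reviewers may ask whether the inhibitor simply makes larvae smaller or delays them, so measure body length from the same images and plot gut length against it.

If your test was already paired and the interval remains wide, report a consistent but imprecisely estimated reduction. If the claim is central, add two or three crosses, fixing the number beforehand and noting that they were added after the initial analysis.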